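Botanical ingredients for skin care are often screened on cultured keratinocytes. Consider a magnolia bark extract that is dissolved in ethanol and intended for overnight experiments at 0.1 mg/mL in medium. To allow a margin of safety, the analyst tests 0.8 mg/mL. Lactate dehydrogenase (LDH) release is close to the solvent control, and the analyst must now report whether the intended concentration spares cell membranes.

Testing an exaggerated dose is customary, but harmful constituents may precipitate there, concealing damage at lower concentrations. Evidence for this is sparse, so check each extract directly.

Expose cells overnight to twofold steps from 0.0125 to 0.8 mg/mL, holding ethanol constant. Calculate release as 100 × (sample − solvent control) / (full lysis − solvent control). Accept only tested concentrations below the first exceeding 10%, even if higher ones or metabolic viability readings look healthy. Briefly centrifuge cell-free mixtures too. A percentage absorbance loss that grows with dose signals precipitation.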